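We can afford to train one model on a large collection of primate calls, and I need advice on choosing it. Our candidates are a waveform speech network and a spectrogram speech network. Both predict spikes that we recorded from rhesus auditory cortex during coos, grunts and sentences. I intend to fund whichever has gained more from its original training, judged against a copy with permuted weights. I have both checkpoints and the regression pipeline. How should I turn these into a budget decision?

Before ranking anything, create an untrained version of each candidate from its architecture's default initialization. Use several seeds, hold fixed preprocessing constant, and load no trained weights or normalization statistics. Permuted weights can lose stimulus information that these fresh networks keep, probably because large weights push units into saturation. Your present ranking could therefore reward whichever model permutation damages most.

Then work through the following steps.

1. Predict the spikes from exactly what each candidate receives, with your usual regression and time lags. This gives each control its own reference.

2. Establish a shared spectrogram baseline. Choose it on validation data, and include a cochleagram and a log-mel spectrogram, because uncompressed amplitudes would flatter both networks.

3. Compare each fresh network's early layers with its input reference. They should be roughly level. If they are far behind, investigate saturated or silent units before trusting the control. Falling below the shared baseline is acceptable for a network fed waveforms or an inferior spectrogram.

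4. Calculate each training benefit as the trained score minus the mean fresh score, and tabulate it beside the shared baseline.

5. Break down any permuted results as trained − permuted = (trained − fresh) + (fresh − permuted). Leave the last term out of the funding case, since it describes your choice of control. It may be particularly large for monkey calls, but the evidence is slim and architectures may differ. Calculate it for each model, with calls and sentences kept apart.

When you decide, expect even the corrected benefit to favor the waveform network. Part of its gain probably comes from learning a spectrogram-like representation that the other candidate gets for free. A larger gain therefore need not mean a better model of cortex, and it does not guarantee further gains from calls. Weigh how far each trained model exceeds the shared baseline on held-out calls before committing the money.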